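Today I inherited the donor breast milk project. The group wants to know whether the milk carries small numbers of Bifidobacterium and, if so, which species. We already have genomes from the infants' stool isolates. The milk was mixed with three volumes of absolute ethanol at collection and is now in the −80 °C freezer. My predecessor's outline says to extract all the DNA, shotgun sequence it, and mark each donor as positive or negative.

A quick table of positives and negatives could label carriers as negative simply because human DNA took nearly all the reads. I need to remove that DNA before making libraries, since filtering it afterwards recovers no missed bacteria.

Does the ethanol prevent this? My worry would be leaky bacteria losing their genomes to the nuclease. But selective host lysis can still reveal very scarce bacteria in milk stored this way, so it is my starting choice. The support comes from a single Gram-negative species with HostZERO. Bifidobacterium needs its own check, and I cannot assume full recovery.

I will therefore halve several samples and deplete one half of each. I will treat unspiked milk and milk spiked ahead of the ethanol the same way, and sequence a blank from each kit.

For each depletion, I need 4 mL of thawed, well-mixed sample, equal to 1 mL of milk. After a spin at 16,000 × g, I will take off every drop I can and suspend the pellet in 200 µL of PBS. HostZERO's host removal comes next, followed by 3 minutes of beating at 50 Hz in a chilled mill and DNA cleanup. If the concentration is under 2 ng/µL, a fixed 50 µL goes into TruSeq Nano.

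Kraken2 will find candidate reads, and BLAST will confirm them. Depletion stays if Bifidobacterium reads per million improve and clearly outstrip background. That figure times the depth in millions gives my expected read count. The reference with the fewest SNPs per covered base will be my identification, and I will downsample an infant isolate's reads to find the minimum count I can trust.

If Pseudomonadaceae or Corynebacteriaceae seem to flourish, I will look at the blanks before believing it. I am also reserving untreated milk, because the group may later ask about staphylococci or resistance genes, which depletion can reduce.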